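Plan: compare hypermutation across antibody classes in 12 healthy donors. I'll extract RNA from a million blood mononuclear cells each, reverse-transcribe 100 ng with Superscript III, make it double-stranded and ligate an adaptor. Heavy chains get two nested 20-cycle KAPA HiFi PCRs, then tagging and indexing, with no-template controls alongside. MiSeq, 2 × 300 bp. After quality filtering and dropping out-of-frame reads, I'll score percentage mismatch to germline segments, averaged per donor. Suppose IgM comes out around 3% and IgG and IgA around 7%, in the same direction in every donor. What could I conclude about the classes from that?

The obvious reading is that IgG and IgA transcripts carry more somatic mutation than IgM, by about four percentage points.

Copying and sequencing errors will also score as mutations, so how large are they? Roughly, reverse transcription contributes 0.01% or less, and 40 cycles with KAPA HiFi add hundredths of a percent at most. Quality-filtered MiSeq reads might add a few tenths of a percent. Across a 300-base V region, that is about one false mismatch, against approximately nine observed for IgM and 21 for IgG and IgA. All classes go through the same process, so this background raises them similarly and largely cancels in the difference. It would matter for calling an individual sequence unmutated, but hardly affects these means.

The reading holds. Agreement across all 12 donors gives a two-sided sign-test p of about 0.0005. In these healthy donors' blood, expressed IgG and IgA heavy chains are a little over twice as mutated as IgM, consistent with switched cells having undergone more germinal-centre mutation and IgM including naive cells.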